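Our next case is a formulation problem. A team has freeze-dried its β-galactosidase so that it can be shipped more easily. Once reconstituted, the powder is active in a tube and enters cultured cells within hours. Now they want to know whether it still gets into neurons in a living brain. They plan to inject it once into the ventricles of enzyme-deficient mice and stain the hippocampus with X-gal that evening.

That schedule could make them discard a perfectly good formulation. Neurons in a brain gain activity far later than cells in a dish. Throughout the first day, expect blue mainly around vessels, because hippocampal neurons need about two days. They should collect at 48 hours and score neurons separately from vessels. Since the evidence on timing is thin, a second group at 72 to 96 hours is a sensible check. The enzyme is long-lived, so waiting probably costs little. When neurons are blank early, look later before you declare that delivery failed.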